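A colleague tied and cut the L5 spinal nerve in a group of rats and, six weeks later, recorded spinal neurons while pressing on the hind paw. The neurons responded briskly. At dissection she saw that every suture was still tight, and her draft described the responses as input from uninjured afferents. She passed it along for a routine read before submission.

Responses at six weeks can arise through both spared nerves and L5 itself, whose axons can skirt a tight suture as an initially translucent strand. They can conduct from the sciatic nerve by two weeks and reach the paw by three to four. Her attribution is therefore untested. In further rats, she should record before and after re-cutting the stump and all regrowth at the injury, remembering that this may itself alter spinal excitability. She should then confirm that sciatic stimulation no longer activates the L5 dorsal root. Meanwhile, the draft should name both possible sources.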